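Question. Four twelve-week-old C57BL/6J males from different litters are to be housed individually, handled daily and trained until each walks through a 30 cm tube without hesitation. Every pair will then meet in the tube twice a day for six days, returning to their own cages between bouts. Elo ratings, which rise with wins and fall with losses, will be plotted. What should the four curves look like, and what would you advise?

Model answer. Fear of the apparatus might make early bouts erratic, but training to an unhesitating crossing deals with that.

The important feature is that the measurement is the subjects' only shared experience. An assay that reads an existing relationship well need not produce one, and where none exists it still records wins and losses. Here, a few moments in a tube probably supply too little territorial interaction to decide who defers to whom. The familiar picture of curves that fan out within days comes from cagemates, whose relationships precede the test.

These four curves may therefore keep crossing through day six, with frequent reversals within pairs. Some mouse will finish highest, as one would with random wins, and calling him dominant risks labeling noise. This does not mean that outcomes are purely random or could never settle. Results from different laboratories are mixed, so the prediction needs checking.

To obtain stable ranks in singly housed strangers, give them territorial experience first. Over about six days, stage twelve resident-intruder encounters of 30 to 60 minutes, so that each male hosts each of the others. Calculate A/(A+B) from the two opponents' defensive durations. Empirically, higher values predict lower rank, while attacks and small weight differences do not. Then hold two tube round robins daily for at least a week, reversing the order in the second. Compare repeat wins with simulated coin flips, and accept the order only after four unchanged round robins.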